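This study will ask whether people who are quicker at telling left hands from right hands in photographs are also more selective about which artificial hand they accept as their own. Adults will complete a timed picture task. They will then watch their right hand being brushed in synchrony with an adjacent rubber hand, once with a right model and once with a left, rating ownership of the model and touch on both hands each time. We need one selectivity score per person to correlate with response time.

The obvious score would average both ratings and subtract the left-model value from the right-model value. However, a left model lowers ownership while ratings of touch on both hands stay high. That score would halve the ownership contrast and mix in variation in touch, which could obscure the relationship we want to examine. We will score the items separately and define selectivity as right-model ownership minus left-model ownership. After testing that paired difference against zero, we will use it in the primary correlation with response time.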